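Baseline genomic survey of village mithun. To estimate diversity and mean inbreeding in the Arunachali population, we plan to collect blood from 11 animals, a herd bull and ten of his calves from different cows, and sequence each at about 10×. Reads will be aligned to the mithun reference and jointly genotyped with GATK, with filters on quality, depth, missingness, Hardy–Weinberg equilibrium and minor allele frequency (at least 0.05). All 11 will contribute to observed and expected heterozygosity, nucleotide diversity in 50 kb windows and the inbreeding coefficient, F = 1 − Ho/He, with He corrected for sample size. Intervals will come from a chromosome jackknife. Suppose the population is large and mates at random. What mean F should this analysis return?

Under random mating, none of your animals is expected to be inbred, so Ho should match the population's heterozygosity, H. The difficulty is He, because the bull's two chromosome sets supply 12 of your 22 sampled allele copies.

You have ten sire–calf pairs with kinship 0.25 and 45 half-sib pairs with kinship 0.125, averaging about 0.148. Corrected He is the chance that two distinct sampled copies differ, and 220 of the 231 comparisons are between animals. It therefore comes to H × (1 − 0.148 × 220/231), or about 0.86H. The sample-size correction assumes unrelated animals and leaves this shortfall intact. That gives F = 1 − 1/0.86, or about −0.16.

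The filters and depth matter less. Your frequency cutoff removes singletons, since 1/22 is 0.045, which lowers diversity further and makes F slightly more negative. Missed heterozygotes at 10× might push F back up by roughly a few hundredths, while Hardy–Weinberg tests on 11 animals have little power to remove anything.

Expect a mean F of roughly −0.16 to −0.18, despite a true value of zero, with nucleotide diversity about 14% too low before filtering. The jackknife will probably exclude zero, because every chromosome shares the same pedigree. You should not read this as outbreeding. For a population baseline, sample unrelated animals across villages, and calculate diversity without the frequency cutoff. If you are limited to these 11, use kinship-adjusted He and report individual heterozygosity and runs of homozygosity.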